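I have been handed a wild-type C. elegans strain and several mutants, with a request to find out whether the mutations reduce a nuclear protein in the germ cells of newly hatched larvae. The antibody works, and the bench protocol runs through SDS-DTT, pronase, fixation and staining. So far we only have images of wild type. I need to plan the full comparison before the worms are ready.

Above all, I must stop each digestion according to what I see in that tube. While the L1s are in pronase, with a few passes through a 25-gauge needle each minute, I will look at 1–2 µL every few minutes. The first rise in worm pieces and loose cells is my cue to add 900 µL of L-15 with fetal bovine serum, wash and fix. Cells must still sit beside their neighbors.

Copying the wild-type time feels fair, but one strain can be ready at 7 minutes while another needs 15–30, and genotype will not tell me which. An unopened mutant would give exactly the dim germ cells we are looking for. Giving everyone longer could disintegrate the quick strains. That range is only one laboratory's experience, so I will pilot ours and log every time. If anything stays intact at 30 minutes, its lack of staining is uninterpretable.

Afterward, I will confirm somatic staining, divide each germ nucleus's mean intensity by its nearest somatic neighbor's in the same slice, and average per worm. This assumes the mutations leave the somatic signal alone.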